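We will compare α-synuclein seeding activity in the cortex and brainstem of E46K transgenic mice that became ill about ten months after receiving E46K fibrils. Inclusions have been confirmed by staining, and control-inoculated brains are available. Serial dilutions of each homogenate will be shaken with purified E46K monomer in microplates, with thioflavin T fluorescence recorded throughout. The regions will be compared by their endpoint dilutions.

Seeds give a signal only when aggregates accumulate faster than they are lost. In dividing reporter cells, slow E46K aggregates may be diluted away, which is the proposed reason for using an E46K,A53T reporter there. These reactions contain purified protein and no growing cells, so division cannot remove anything. We will proceed with the matching E46K substrate, without adding A53T. As usual, inclusion-positive brain, control brain and unseeded wells will verify performance, and endpoints will be estimated from the fraction of positive replicates at each dilution.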